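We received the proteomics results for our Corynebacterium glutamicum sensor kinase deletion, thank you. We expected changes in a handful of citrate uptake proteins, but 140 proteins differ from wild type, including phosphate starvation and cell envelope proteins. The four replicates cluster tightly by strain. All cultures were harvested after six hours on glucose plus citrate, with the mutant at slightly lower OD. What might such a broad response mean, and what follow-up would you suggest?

Most of the 140 changes are probably indirect. Wild type can consume citrate alongside glucose, whereas your mutant probably cannot, so by six hours the cultures may differ in both growth stage and medium composition. Leftover citrate also chelates metals, which could affect the envelope and phosphate availability. Broader regulation is possible, as is stray activation of the partner regulator without its kinase to switch it off. Tight clustering only shows reproducibility.

I would first grow both strains on glucose with and without citrate, include a complemented mutant, and harvest at matched mid-exponential OD. Measure pH, residual citrate and phosphate, and run RT-qPCR on citH, tctC, pstS and two envelope hits before repeating any proteomics.

Differences that vanish at matched OD suggest growth effects, while those requiring citrate suggest altered citrate sensing or use. If any persist without citrate, delete the kinase and regulator together before claiming a wider role. Changes absent from that double may be side effects of the unpartnered regulator, which complementation would also rescue. If complementation fails, check for polarity or secondary mutations.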